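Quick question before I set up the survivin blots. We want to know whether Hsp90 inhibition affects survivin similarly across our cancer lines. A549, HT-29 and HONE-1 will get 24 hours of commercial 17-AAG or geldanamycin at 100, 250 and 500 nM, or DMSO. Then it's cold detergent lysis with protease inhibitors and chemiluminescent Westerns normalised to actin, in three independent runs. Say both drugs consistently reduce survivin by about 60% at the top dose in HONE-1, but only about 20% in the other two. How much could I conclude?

A 60% drop against a 20% drop, repeated over three independent runs, is a large enough difference for Westerns to resolve, provided the bands aren't saturated. Each line is also compared with its own DMSO control, so different starting amounts of survivin are accounted for.

Could the weak responses just mean that the inhibitors aren't working properly? A degraded stock would be weak in every dish, yet the same preparations would be removing more than half the survivin in HONE-1. Even somewhat reduced potency would leave the lines responding differently to the same treatment. For the HONE-1 effect to come from faulty material, two separate commercial compounds would have to be wrong in a way that gave the same pattern across all three lines. That is very unlikely, and 100 to 500 nM for 24 hours is an ordinary working range for both drugs, so I wouldn't hold up the blots over it.

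I'd plot survivin relative to DMSO at all three doses, show the individual runs, and compare the responses directly between lines. The lower doses will tell you how early the separation appears.

You could conclude that these Hsp90 inhibitors do not affect survivin equally across your lines. At 500 nM for 24 hours, HONE-1 retains about 40% of its survivin, while A549 and HT-29 retain about 80%, so survivin depletion is clearly stronger in HONE-1 under these conditions.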